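A marker is known to be specific only among the cells against which it was tested. Elsewhere, others may carry it and join the count.

In brown fat from cold-exposed mice, the macrophage marker F4/80 also stains dendritic cells, a different immune population. These probably account for most of the division among stained cells, so macrophages appear more proliferative than they are.

Similarly, a genetic reporter used to count rare innate lymphoid cells also marks abundant T cells. Those displaying little of their identifying receptor escape exclusion and can outnumber the intended cells. Both assays detect real labeling and assign it to the wrong owner.

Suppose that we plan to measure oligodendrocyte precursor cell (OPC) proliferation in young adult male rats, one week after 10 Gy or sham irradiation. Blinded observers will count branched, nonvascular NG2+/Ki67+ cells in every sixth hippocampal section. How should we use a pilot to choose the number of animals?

The calculation will inherit an effect size from one identity marker, applied to tissue in an altered state. If treatment brings another marked population into division, its response is added to the intended one. Here NG2 corresponds to F4/80 or the reporter, and microglia to the uninvited cells. The pilot could exaggerate the OPC response and recommend too few rats.

Dividing microglia can label for NG2 and remain branched without any overt lesion, and they increase about eightfold under these conditions. Therefore stain the pilot for Ki67, NG2 and Iba1 together, score confocal stacks at 0.5 µm steps, and exclude Iba1+ cells. In each group, measure c, the Iba1+ fraction of NG2+/Ki67+ cells. The corrected fold change is the pooled value × (1 − c_treated)/(1 − c_sham). Choose the sample size from that effect and the variance of the corrected counts.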